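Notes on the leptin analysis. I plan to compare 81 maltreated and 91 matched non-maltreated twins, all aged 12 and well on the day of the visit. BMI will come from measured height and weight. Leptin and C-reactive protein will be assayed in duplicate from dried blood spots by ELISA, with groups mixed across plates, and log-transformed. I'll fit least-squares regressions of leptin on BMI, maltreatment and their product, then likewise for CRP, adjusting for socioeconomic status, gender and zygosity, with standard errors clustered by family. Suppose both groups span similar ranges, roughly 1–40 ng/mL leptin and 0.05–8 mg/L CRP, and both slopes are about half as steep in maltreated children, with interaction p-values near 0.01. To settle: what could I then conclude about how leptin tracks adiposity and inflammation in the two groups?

Let's start with what the product term measures: the difference between groups in how much log leptin rises per unit of BMI or log CRP. Could leftover skew manufacture that difference? Least squares doesn't need normally distributed biomarkers, and with 172 children and family-clustered errors, moderately skewed residuals do little harm. The real danger would be a few extreme children tilting one group's line.

So we size that up. Leptin spans about 1.6 log10 units and CRP about 2.2, similarly in both groups. Everyone was well, and CRP tops out at 8 mg/L, so we have no large infection spikes sitting far from the rest. To halve a slope across 80 or 90 children, we would need several high-leverage points pulling the same way, for both predictors. That is unlikely within these ranges, and a residual plot would expose it.

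Could the assay flatten one group's line? We would need a floor or ceiling affecting that group preferentially, but the groups share plates and concentration ranges, so that explanation has little support either.

We can therefore conclude that leptin tracks both BMI and CRP less steeply in maltreated children, after the stated adjustments. A BMI difference associated with 20% higher leptin in the comparison group would go with roughly 10% higher leptin in the maltreated group. Because BMI and CRP are correlated, the two findings may partly overlap. They are consistent with a blunted leptin response to adiposity and inflammation, although measurements at one visit cannot establish that maltreatment caused it.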